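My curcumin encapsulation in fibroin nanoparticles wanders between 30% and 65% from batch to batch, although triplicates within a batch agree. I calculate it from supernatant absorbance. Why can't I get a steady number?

The likeliest cause is that the supernatant assay is counting lost curcumin as encapsulated. Curcumin is barely soluble in water, so free drug precipitates and pellets with the particles. It also sticks to plastic and degrades in light and at neutral or alkaline pH. Triplicates processed together share the same timing and solvent content, so they can agree and still be wrong.

The quickest test is a mass balance on one batch. Rinse the pellet briefly, extract it with ethanol until no more yellow comes out, and read the extracts, rinses and supernatant at about 425 nm. Bring samples and fresh standards to the same solvent composition, say 80% ethanol, because absorbance depends on it. Recovery should be around 90% or better. Run curcumin without fibroin through the whole procedure too, since precipitated drug would still pass the mass balance. If that control gives a yellow pellet or apparent encapsulation, lower the drug input, starting at around 2 to 5% of fibroin mass.

The next suspect is incomplete pelleting. Fine particles left behind both carry drug and scatter light, so a small shift in size changes your result. Absorbance at 600 to 700 nm, where curcumin doesn't absorb, gives this away. Spin harder or longer until the reading stops falling, and use supernatant from empty particles as your blank.

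If direct extraction shows the same spread, the batches really differ, most probably through the fibroin stock or mixing. Fix the degumming time, measure each stock's concentration by dry weight, and use it at a consistent age, ideally within a week or two at 4 °C. Hold the solvent ratio, addition rate and stirring constant, and make the curcumin stock fresh under foil. Preparing particles from two fibroin stocks on the same day will show whether the stock is responsible.

For routine work, report extracted curcumin per milligram of dry particles alongside particle yield. That separates poor loading from poor recovery and gives you the number you need for dosing.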